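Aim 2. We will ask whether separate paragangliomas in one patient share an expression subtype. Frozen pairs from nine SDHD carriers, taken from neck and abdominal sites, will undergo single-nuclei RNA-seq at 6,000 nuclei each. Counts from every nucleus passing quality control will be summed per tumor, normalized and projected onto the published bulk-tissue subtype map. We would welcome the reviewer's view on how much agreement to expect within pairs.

Review. This aim treats the pieces recovered from a mixture as a reconstruction of the original. Yet components are seldom recovered equally, and their total can resemble something else merely because the proportions have shifted. Here the components are tumor, stromal and immune nuclei, whose shares probably differ from their contributions to bulk RNA. A lesion yielding many normal nuclei can drift toward references rich in similar cells. Neck and abdominal SDHx tumors often belong to different subtypes anyway, so agreement may be low, and you could not tell a real effect of site from this drift.

Please build the primary profiles from neoplastic nuclei only, even though the map comes from whole tissue. Identify them by markers and inferred copy number, exclude normal populations including sustentacular cells, and sum their raw counts. Keep the all-nuclei version for comparison and report each lesion's neoplastic fraction. Results from other labs are mixed, so budget for matched bulk RNA-seq to check which construction lands nearer its partner. Where a lesion receives two different calls, favor the neoplastic one and inspect which normal cells were abundant.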